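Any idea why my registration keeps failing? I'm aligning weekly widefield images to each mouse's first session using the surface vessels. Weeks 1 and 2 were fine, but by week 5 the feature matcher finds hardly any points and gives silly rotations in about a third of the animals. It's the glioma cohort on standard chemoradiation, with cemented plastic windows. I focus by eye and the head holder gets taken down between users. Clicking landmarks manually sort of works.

Most likely the week 5 images no longer look enough like week 1. Tissue regrowth and scratched or clouded plastic hide the fine vessels that matchers rely on, while tumor growth and treatment can move or remodel the rest. Irradiating a cemented plastic window may also reduce its clarity. Variable focus and holder tilt add to this, and with few points left, a couple of false matches can produce a wild rotation.

To tell these apart, view all weeks side by side for a few failing mice. Progressive haze points to the window or tissue beneath it, so check whether it follows irradiation and spares any unirradiated mice. Sharp but displaced or new vessels near the tumor point to biology. Blur that comes and goes, or affects one side, suggests focus or tilt.

For the existing data, mask out the cement, glare and tumor, divide each image by a heavily blurred copy, and enhance the large vessels with a vesselness filter. Get a rough alignment from the window rim or your clicked landmarks, then refine it by intensity correlation. Keep the transform rigid, adding scale only if magnification changed, and limit rotation to about 10 degrees. Register each week to the previous one, combine the transforms so you resample only once, and check against week 1 for drift.

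Where that fails, manual landmarks are perfectly defensible. Use six to ten well-spread branch points away from the tumor, and hold back a few more to measure error. An affine fit can absorb modest tilt, but avoid flexible warping, which can hide real tumor displacement. If the error stays large, use bigger regions of interest or drop the session using a cutoff set blind to group. Report those losses, since they may be the mice with the largest tumors.

For future sessions, put the holder on a kinematic base or fixed stops, and match position and focus to a live overlay of the first image. Take a green reflectance image each time for vessel contrast, and clean the windows with saline or water, since alcohol can craze some plastics.

If haze does track irradiation, it can mimic reduced brain activity even in well-aligned images, and neither week 1 nor shams control for that. In that case, implant the next cohort after radiotherapy and compare with unirradiated mice matched for animal and window age.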